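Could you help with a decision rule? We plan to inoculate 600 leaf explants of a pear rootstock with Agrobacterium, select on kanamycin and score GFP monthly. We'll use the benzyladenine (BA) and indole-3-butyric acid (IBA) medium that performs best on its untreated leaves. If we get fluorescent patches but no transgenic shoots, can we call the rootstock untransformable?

All 600 attempts would share one setting, chosen under conditions unlike those of the test. If such a setting transfers badly, replication merely repeats the mismatch. Your hormones were picked without infection or selection, so you might discard a usable rootstock for the failings of its medium.

I can't say that pear behaves this way, but one grapevine cultivar does, and it is unexplained. It makes transgenic shoots with indole-3-acetic acid (IAA), apparently best near 0.4 mg/L with 2.5 mg/L BA, while increasing IBA doesn't help.

Before passing judgment, repeat the hormone screen on inoculated pear under kanamycin. Compare both auxins from 0.1 to 0.5 mg/L, at intervals of 0.1, across several BA levels. Give each treatment about 150 explants, maintain it from preculture until shoots develop, and count independent fluorescent shoots.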